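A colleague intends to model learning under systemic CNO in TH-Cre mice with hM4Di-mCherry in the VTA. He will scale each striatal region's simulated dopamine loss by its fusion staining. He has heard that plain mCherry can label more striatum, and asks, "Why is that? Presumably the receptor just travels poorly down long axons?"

The fusion can indeed label less striatum, but the reason is unsettled. Protein distribution is one candidate, and stronger or more widespread expression from the mCherry vector is another. His own explanation would undermine his weights, since inhibition at cell bodies needs no axonal receptor. He should compare several matched mice per construct, stained and imaged together, and count labeled VTA and nigral cells. Differing populations call for co-expressing a distinguishable filler with the receptor. With matching populations, he should abandon the staining weights and allow dopamine loss wherever either construct labels axons.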